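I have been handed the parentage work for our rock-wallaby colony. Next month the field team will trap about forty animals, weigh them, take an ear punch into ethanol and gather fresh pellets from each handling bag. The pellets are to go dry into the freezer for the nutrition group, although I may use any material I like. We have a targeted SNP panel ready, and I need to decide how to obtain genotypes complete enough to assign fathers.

My first thought is whether the collection plan needs changing. It would if pellets were my source of wallaby DNA. Host cells sit on a pellet's surface, and freezing it dry to shave later can leave most loci uncalled. In that case I would pilot shaking each fresh pellet in lysis buffer, removing it and freezing the wash for extraction.

But every animal is giving an ear punch. That is host tissue throughout, with plenty of nuclear DNA and none of the difficulty of recovering a thin coating from a lump of digested plants. Tissue is the standard against which I would judge a faecal method anyway, so washing pellets would gain me nothing.

I will extract the punches with our usual tissue kit, include a blank, quantify the DNA and run the panel. For each animal I will divide uncalled loci by panel loci, and I will repeat a few samples to check agreement before assigning fathers. The pellets can go into the freezer for the nutrition group as planned.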